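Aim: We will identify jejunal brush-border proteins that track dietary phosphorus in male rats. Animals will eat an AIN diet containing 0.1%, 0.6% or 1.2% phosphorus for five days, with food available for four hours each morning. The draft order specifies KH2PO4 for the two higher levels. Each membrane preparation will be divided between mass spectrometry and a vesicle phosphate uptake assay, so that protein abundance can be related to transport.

Diets. As drafted, acid would increase with each step in phosphorus, and a sodium chloride control would not reproduce it. The main series will therefore use these additions per kilogram of base:

- The 0.6% diet will receive 18.9 g K2HPO4 and 8.1 g NaH2PO4.
- The 1.2% diet will receive 41.3 g K2HPO4 and 17.7 g NaH2PO4.

We will confirm a common pH of 7.2 in uniformly prepared water slurries. Formulation will account for sodium and potassium, the latter approaching 2% at the top level.

Verification. Dihydrogen salt diets can raise uptake under four-hour feeding. With pH 7.2 throughout, jejunal vesicles show no rise, and uptake tends, less dependably, to fall by five days. Because laboratories differ in what they find, we will first feed small groups the 0.1% diet, the 1.2% KH2PO4 diet and the 1.2% blend concurrently, and compare uptake at one sampling hour.

Analysis. Protein abundance will be modeled against phosphorus level, with false discovery rate control. Changes confined to KH2PO4-fed rats will be reported under that diet's name, and only the pH-matched series will define phosphate-responsive proteins.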